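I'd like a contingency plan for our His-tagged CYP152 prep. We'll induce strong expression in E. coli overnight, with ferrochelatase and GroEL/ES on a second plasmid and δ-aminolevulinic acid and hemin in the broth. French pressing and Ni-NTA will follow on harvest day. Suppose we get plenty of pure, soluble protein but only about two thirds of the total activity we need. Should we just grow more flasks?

Plentiful protein with scant activity raises the question of how much of it is complete. Where cofactor insertion is left entirely to an overproducing cell, many copies can go without, and they purify on the same tag as the others. Scaling up multiplies both kinds.

In your case those copies would lack heme. A CYP152 can remain roughly half apoprotein with all that support in the culture. The cause hasn't been identified, so I can't point to a growth setting that would fix it, and more flasks would leave the same share unused.

Try filling those molecules after lysis. Hemin added to the clarified lysate can take occupancy to about 75% and raise holoenzyme yield by half, which might close your gap. Precipitate nucleic acids with 0.1% polyethylenimine, spin, and add 0.02 mg hemin per mg of total supernatant protein. For 30 mL at 20 mg/mL, that's 12 mg. Allow 16 hours, centrifuge, then run Ni-NTA and desalt. The first time, keep one aliquot untreated, and compare occupancy and total activity per volume of lysate.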